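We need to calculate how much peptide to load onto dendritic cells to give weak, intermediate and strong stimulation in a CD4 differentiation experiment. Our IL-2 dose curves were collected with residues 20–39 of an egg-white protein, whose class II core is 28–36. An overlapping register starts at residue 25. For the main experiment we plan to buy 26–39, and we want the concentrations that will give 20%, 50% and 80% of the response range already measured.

The doses depend on the peptide chosen. In a simple equilibrium model, let K and C be the association constants of the recognized and rival registers. At dose d, productive occupancy is Kd / (1 + Kd + Cd). At low occupancy this approaches Kd, so removing the rival gains little, while reducing K costs proportionally.

Native residues three and four places before the core can contribute severalfold to potency, possibly by raising K. Cutting to 26 could therefore make every calculated dose too weak and lower the plateau. Glycine spacers compensate only partly. Buy 24–39, leaving residue 25 and the core native.

The evidence is mainly from one epitope, and the binding explanation is unconfirmed. Check by repeatedly titrating the parent with peptides starting at 24, 25 and 26, plus 24–39 with glycines at 24 and 25. Keep the C-terminus and end chemistry identical.

Fit response = baseline + (maximum − baseline) × d / (EC50 + d), and require both EC50 and maximum to match the parent. Rearranging for response fraction f gives d = EC50 × f / (1 − f). Your doses are then 0.25, 1 and 4 times the chosen peptide's EC50.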